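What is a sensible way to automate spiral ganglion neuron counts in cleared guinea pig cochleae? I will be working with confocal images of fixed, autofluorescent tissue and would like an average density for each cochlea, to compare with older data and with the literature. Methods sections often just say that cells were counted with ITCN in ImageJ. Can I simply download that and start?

Check where you download it from, because there are two ITCNs and they give very different answers. With your kind of images, expect the one on the ImageJ website to count about 1.6 times as many neurons as you would by eye, on average, and to be high all along the cochlea. Set beside counts from the other version, that excess can look like better neuron survival.

Here is what to do.

1. Get the version from UC Santa Barbara's Center for Bio-Image Informatics. You can tell it by the threshold field, which the ImageJ-website version doesn't show.
2. Set the threshold to 0.1. This brings the whole-cochlea average close to a manual count, though particular regions may fall on either side.
3. Choose size and spacing. At 10×, a diameter above 17 µm and a separation of at least 8.5 pixels are workable, with pixel values adjusted to your scale.
4. Run the counts, divide by the areas sampled, and report the version and threshold with your densities.
5. Find out those same two details for every dataset you want to compare with, writing to the authors if necessary.
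6. Recount older images that went through the version without the field. Anything already done with the Santa Barbara version at 0.1 needs no conversion.

If you can't redo all the old counts, compare a subset spanning animals and turns with blind manual counts of the same areas. An automated-to-manual ratio consistently well above 1 shows inflation. In that case, try multiplying the whole-cochlea mean by about 0.63 as a rough stand-in for the result at 0.1. That factor may not transfer to your data, and it is unsuitable for comparing turns.

Wherever an image still exists, run it again at 0.1 and use that number.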